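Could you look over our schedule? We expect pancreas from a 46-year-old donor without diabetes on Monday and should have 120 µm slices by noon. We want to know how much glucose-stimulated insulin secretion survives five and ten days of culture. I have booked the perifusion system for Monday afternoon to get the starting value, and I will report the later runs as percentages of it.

Move that booking to Tuesday. Cutting temporarily blunts the glucose response, and a few hours of washing do not appear to restore it. Monday's low denominator would exaggerate how much function survives.

Rest the slices for about 24 hours on collagen- and fibronectin-coated, gas-permeable perfluorocarbon dishes, since submerged transwells risk hypoxia. Allow at most three slices in 1 mL per 35 mm dish. Keep them humidified at 30 °C in atmospheric oxygen, replacing medium containing 5.5 mM glucose and protease inhibitors every 8–12 hours.

On Tuesday, shake them for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C. Flush three or four per chamber for 90 minutes at 100 µL/min. Collect one-minute fractions through 3, 16.7 and 3 mM glucose, then 30 mM KCl. Divide each fraction's insulin by mean basal insulin and compare areas under the curve within this donor, checking absolute secretion for basal leakage.

Evidence for this timing is limited, so run spare neighboring slices on Monday if you want to check the effect.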